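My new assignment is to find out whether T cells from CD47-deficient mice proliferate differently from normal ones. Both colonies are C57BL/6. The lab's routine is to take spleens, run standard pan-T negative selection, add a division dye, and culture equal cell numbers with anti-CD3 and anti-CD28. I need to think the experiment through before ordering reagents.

Negative selection gives me whatever the antibodies fail to recognize, so I'll read the cocktail's ingredients. If it relies on CD49b, CD11b and B220 to clear NK cells, immature ones lacking all three will stay. CD47-deficient spleens are richer in these, which means equal counts would shortchange the knockout wells of T cells. The NK cells also proliferate during the culture, knockout ones most, so dim dye alone won't identify a divided T cell.

Above all, then, I need CD3, CD4, CD8 and NK1.1 on both genotypes at both ends of the experiment.

First, I'll take an aliquot of each product ahead of labeling, with whole spleen to show where NK cells fall.

Second, I'll block Fc receptors and stain those four markers plus viability. A spare channel goes to CD122 or NKp46. CD49b would give false reassurance.

Third, I'll calculate CD3 purity and the CD4 and CD8 subsets out of all live singlets.

Fourth, using that same denominator, I'll compare the triple-negative cells and their NK1.1+ portion between genotypes. A large leftover group needs identifying, since it might be CD122+ precursors or another lineage.

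Fifth, I'll set cells per well to desired T cells divided by the CD3+ fraction, remembering that this corrects only the T-cell input.

Sixth, if NK content is uneven, I'll consider extra anti-NK1.1 depletion or a CD4/CD8 sort for both groups, followed by another purity stain. Depletion would cost me NKT cells while missing precursors without NK1.1.

Seventh, I'll restain the harvested cultures and assess division in CD4+ and CD8+ cells that lack NK1.1. CD3 will be too downregulated to trust alone.

As a cross-check, overall division should be (1 − f) × T + f × C, with f the non-T share at harvest and T and C the divided fractions of T and non-T cells. The evidence here is slim and the fixes are unvalidated, so I'll compare gated and ungated answers myself. Neighbors can also influence correctly gated T cells, so any phenotype must hold after further purification, especially before I move on to cytokines or metabolism.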